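A normal parC sequence from the cattle bacterium Mycoplasma bovirhinis is easily taken to mean that fluoroquinolones will inhibit it. However, primers designed from the reference strain miss a divergent second version of this gene, which is often the only one carrying the mutation associated with low susceptibility.

Likewise, oligothiophene amyloid dyes label plaques in one inherited prion disease but can leave real plaque cores dark in the F198S variant, possibly because the filaments fold differently. In each case, an unrecognised form passes for something absent.

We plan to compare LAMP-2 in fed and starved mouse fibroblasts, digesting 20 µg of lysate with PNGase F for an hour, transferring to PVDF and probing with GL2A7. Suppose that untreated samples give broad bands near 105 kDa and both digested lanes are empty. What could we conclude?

One reagent is being trusted across two states of a molecule, so a change of state could register as disappearance. The antibody corresponds to the primers or dye, and stripped LAMP-2 to the variant they miss. Concluding that the protein was degraded would be premature, and empty lanes establish neither equal core sizes nor complete digestion.

GL2A7 can lose its signal after PNGase F, perhaps because its epitope needs a glycan. Reports are mixed, so test this locally.

1. Repeat beside an identically heated and incubated mock without enzyme. If that also vanishes, investigate handling or proteolysis.
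2. Probe the digest for LAMP-1 with C54H11. A strong, shifted band alongside a normal mock suggests failed recognition.
3. Confirm with an independent antibody validated on deglycosylated LAMP-2, looking near 40–50 kDa, and use it to compare the cultures.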